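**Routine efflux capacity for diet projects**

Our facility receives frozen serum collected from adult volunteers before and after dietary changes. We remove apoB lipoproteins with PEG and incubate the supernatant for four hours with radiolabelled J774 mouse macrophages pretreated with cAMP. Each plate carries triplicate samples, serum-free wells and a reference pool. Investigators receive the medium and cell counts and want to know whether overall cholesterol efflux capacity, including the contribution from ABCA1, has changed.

Use the standard stimulated total. It needs special caution with mouse serum, where ABCA1 may account for just one percentage point of roughly 10-12%. Here only the cells come from mice. The serum is human, so ABCA1 contributes substantially and the ordinary readout suits the question.

1. Express each well as 100 × medium counts / (medium + cell counts), so that uneven labelling does not distort the result.
2. Take away the mean of the serum-free wells, because some label escapes without any acceptor.
3. Average each sample's triplicates and inspect their spread to catch pipetting faults.
4. Divide by the blank-corrected value of that plate's reference pool, which makes separate runs comparable.
5. Calculate each volunteer's change from baseline and analyse those changes, since the person is the independent unit.
6. Report the outcome as cholesterol efflux capacity from cAMP-treated J774 cells. This term covers ABCA1 together with the other routes, as the investigators requested, so no further wells are needed.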